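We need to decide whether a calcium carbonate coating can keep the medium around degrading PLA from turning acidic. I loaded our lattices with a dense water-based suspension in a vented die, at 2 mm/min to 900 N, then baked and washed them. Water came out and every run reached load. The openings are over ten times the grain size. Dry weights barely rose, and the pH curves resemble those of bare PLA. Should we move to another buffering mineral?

Most people would swap minerals or press harder, but your weights suggest that little carbonate ever entered. At 2 mm/min, the suspension probably drains and stiffens before penetrating even large openings, while the load still climbs normally.

Remake the lattices at 100–200 mm/min, without slowing before the 900 N stop, and check overshoot on a spare. Support for this fix is limited, so verify greater weight gain and mineral in a cut centre. Then repeat the pH measurements against bare PLA. Only properly coated lattices can tell you whether carbonate buffers enough.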